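When we engineer a response away, some of it often stays. Take a plant hormone receptor rebuilt to recognize a synthetic chemical. You would like it to ignore its old hormone, but give a high dose and it responds weakly, probably because the pocket still binds a little.

Or take software that plays your voice back with the natural variation in your vowels removed. Set that variation to zero, and much of it can still reach the headphones, probably through imperfect tracking and filtering. The mechanisms differ, but in each case the intended zero differs from the delivered one.

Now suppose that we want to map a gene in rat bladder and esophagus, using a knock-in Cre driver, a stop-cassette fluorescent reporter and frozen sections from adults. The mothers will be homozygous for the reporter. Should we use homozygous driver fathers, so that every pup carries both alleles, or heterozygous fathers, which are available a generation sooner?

Notice that we are trusting a genetic off switch. If it lets anything through, as the receptor and the software do, we will assign the gene to cells that never expressed it. With homozygous fathers we couldn't tell, because every pup has Cre. Heterozygous fathers give us about half without it, our equivalent of recording the headphones.

For this rat reporter, background is only a suspicion. But the mouse reporter Ai65F can label vessels in bladder, gut and trachea without its recombinase, Flp, while lung stays clean. The evidence is thin, and nobody knows why it happens. So choose heterozygous fathers. Image both organs in reporter-only littermates, with identical staining and exposure, and map only the labeling that needs the driver.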